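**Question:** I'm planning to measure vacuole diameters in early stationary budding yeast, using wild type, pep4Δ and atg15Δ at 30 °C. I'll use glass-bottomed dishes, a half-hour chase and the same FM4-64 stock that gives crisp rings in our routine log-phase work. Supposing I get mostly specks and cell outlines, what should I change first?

**Best answer:** Most people would blame the dye, but your routine rings show that the stock is good.

I'd look at the schedule, which you're transferring from thriving cells to ones winding down. Whatever responds slowly gets marked as a failure if you stop watching early. In a tied sea slug nerve, peptide staining can look untouched after one day, yet fade on the disconnected side by the third.

Your specks and outlines would probably be dye en route, and measuring the specks would make vacuoles seem tiny.

So change the chase first. Early stationary wild type needs roughly three hours, for reasons nobody has established. Both your mutants lag further, and often aren't fully labelled by then. Try three, four and five hours in their own spent medium, and settle each strain's time separately by matching rings to transmitted-light images. If a mutant never labels cleanly, take your diameters from transmitted light.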